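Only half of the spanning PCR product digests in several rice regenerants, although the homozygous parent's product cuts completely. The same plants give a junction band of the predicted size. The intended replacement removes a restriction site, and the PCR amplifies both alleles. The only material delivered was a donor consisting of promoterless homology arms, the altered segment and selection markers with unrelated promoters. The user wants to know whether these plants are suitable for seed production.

Self these plants as candidate heterozygotes, since half digestion is what one replaced allele should give.

This pattern becomes misleading when a nuclease cuts the target in the plant and the donor carries the target's promoter. End joining can then destroy the site while recombined donor supplies a junction from elsewhere, making fully resistant plants the better prospects. Here no nuclease was delivered, so there is no strong cutting to select for. This donor also cannot assemble the junction alone.

Genotype about twelve offspring per plant. A nonchimeric heterozygote gives at least one replacement homozygote among n offspring with probability 1 − 0.75^n, which is 97% for twelve. Test more if you suspect chimerism. Keep seedlings that retain the junction, lack the original allele by allele-specific PCR, and give only donor-derived spanning product. Finish with the routine DNA blot and long-range PCR at both ends to exclude ectopic or one-sided events. The digest itself needs no troubleshooting.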